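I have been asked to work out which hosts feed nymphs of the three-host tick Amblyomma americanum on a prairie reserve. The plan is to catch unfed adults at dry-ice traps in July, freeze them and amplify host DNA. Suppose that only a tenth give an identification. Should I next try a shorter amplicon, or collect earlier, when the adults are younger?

Both might raise the yield, but both assume that whatever I recover belongs to the latest meal. Where a signal lingers, earlier inputs get counted along with the one of interest. I remember the fluorescent antibody fragments that mark surface receptors in worms and then travel inside, where they probably supply much of the supposed surface brightness. My internal store would be the tick's gut. Extra detections could include larval meals, making hosts of larvae look more important to nymphs than they are.

In Ixodes ricinus, larval host DNA can get through two molts, and may be all that an adult reveals. Findings are mixed between laboratories, so for Amblyomma I only suspect it. I will first test adults reared on different larval and nymphal bloods, in triplicate, both young and old. Any carryover should appear as the first blood. Meanwhile I will log wild adults as stage unresolved, keep two-host results that pass the controls, and arrange to collect nymphs directly from animals.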